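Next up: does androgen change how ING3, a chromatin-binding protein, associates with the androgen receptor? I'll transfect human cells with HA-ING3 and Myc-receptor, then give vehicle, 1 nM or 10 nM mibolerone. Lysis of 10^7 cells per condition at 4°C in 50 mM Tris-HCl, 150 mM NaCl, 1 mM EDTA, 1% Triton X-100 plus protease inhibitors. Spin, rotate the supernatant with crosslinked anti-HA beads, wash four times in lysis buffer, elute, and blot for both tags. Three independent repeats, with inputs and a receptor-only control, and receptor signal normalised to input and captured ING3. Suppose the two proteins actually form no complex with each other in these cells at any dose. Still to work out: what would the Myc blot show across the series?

Without a complex, Myc signal in the eluate needs another route onto the beads. DNA is one candidate, since both proteins bind chromatin and androgen increases receptor binding. Bridging could then mimic a dose response while the receptor-only control stayed clean. It would, however, require plenty of soluble fragments carrying both proteins. Triton at 150 mM NaCl leaves chromatin largely insoluble, there is no sonication, and cold and EDTA restrain the nucleases that would fragment it. The spin therefore removes most potential bridges, and four washes reduce the remainder. A convincing band by this route is unlikely, though adding ethidium bromide would be a simple check on any positive result.

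The beads themselves can retain some overexpressed receptor, and mibolerone stabilises the receptor, so background could rise with input. Hormone may also shift some receptor into the chromatin pellet. Detergent washes should keep sticking faint, the receptor-only control reveals it, and normalising to the cleared input accounts for changing abundance. Crosslinking limits antibody shedding, and any heavy chain near 50 kDa lies well below the receptor.

The Myc blot should therefore show receptor at roughly 110 kDa in the inputs, possibly varying with hormone, and no band or only faint background in the anti-HA eluates at vehicle, 1 nM and 10 nM. Those lanes should resemble the receptor-only control, with no reproducible dose-dependent enrichment after normalisation, even though the HA blot shows good ING3 capture.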